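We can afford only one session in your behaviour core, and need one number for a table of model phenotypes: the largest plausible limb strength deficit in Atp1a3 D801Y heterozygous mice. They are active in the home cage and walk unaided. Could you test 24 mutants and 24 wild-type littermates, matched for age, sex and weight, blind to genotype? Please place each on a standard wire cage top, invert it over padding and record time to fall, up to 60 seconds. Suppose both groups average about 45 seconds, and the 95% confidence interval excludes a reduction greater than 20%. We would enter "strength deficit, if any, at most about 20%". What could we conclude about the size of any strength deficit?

The table needs a bound on strength, and the test measures time to fall. Matching and blinding take care of body load and observer bias, and the stated interval takes care of precision. What I need to know is whether a mouse with much more than 20% weakness could give a nearly normal time.

Hanging requires enough force to support body weight. Healthy mice can grip with considerably more than that, and can also hook their limbs around the bars. A weakened mouse could therefore still hold on. Normal walking doesn't exclude such weakness, since it too uses only part of the available force.

Would fatigue expose the deficit? A weaker mouse works closer to its maximum and should tire sooner, so hang time could be quite sensitive if every trial ended in exhaustion. But these stop at 60 seconds, and animals capable of 180 and 70 seconds get the same score.

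A mean of 45 seconds shows that some mice fall early, but it doesn't remove that ceiling. Fifteen mice reaching 60 seconds and nine dropping at 20 would give exactly that mean. Those early drops could reflect slips, exploration or letting go, and a neuronal pump mutation could alter any of these. Similar averages could thus conceal a substantial force deficit, and I have no calibration for converting seconds into force.

The proposed result would support "mean hang time, capped at 60 seconds, reduced by at most about 20%". It would put no numerical upper limit on a strength deficit.

With only one session, I would test the same mice, still blinded, on a grip force meter instead, averaging a few standardized pulls per animal. The table entry would be the upper 95% confidence limit on the percentage reduction, labelled as a deficit in peak grip force.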